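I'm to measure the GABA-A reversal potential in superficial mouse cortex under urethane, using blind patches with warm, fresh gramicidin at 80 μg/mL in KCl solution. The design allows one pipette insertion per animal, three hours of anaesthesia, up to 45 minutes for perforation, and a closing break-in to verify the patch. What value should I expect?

Pipette chloride leaking through a rupture is the usual fear, but the closing break-in will show whether each patch was intact.

That 45-minute allowance does catch my eye. Overlong waits are costly when they displace fresh attempts. With this mixture, usable patches open within about ten minutes, and those still above 100 MΩ reportedly never do, so lingering normally sacrifices other cells.

I may well sit through some fruitless waits. But with one insertion per mouse there is no next cell to lose, and time spent on a failed patch cannot change the value from a successful one. I'll keep the allowance, measure whenever series resistance settles below 100 MΩ, and expect an average near −80 mV.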